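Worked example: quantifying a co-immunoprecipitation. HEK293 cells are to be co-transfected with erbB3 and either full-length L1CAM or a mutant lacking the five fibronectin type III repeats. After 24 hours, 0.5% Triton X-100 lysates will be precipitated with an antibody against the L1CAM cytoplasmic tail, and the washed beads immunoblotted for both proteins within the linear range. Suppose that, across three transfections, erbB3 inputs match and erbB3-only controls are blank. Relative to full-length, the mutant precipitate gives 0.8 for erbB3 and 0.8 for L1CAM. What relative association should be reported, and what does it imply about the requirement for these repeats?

Your erbB3 band reflects both how much L1CAM was captured and how much erbB3 accompanied it, so it needs normalising to the precipitated bait. Both constructs retain the tail epitope, so capture should be comparable, as should detection if you also blot against a shared region. If the repeats were essential, mutant L1CAM would come down with erbB3 near background. The blank controls exclude appreciable bead binding or recovery through endogenous L1CAM alone, and matched inputs exclude unequal erbB3 supply.

A large deletion could misroute L1CAM away from erbB3, but that would lower erbB3 per unit of bait, and you have no such loss to explain. Overexpressed proteins could also associate in the endoplasmic reticulum or after lysis. To conceal a real requirement, that would have to replace essentially all the lost binding and happen to match the full-length value, which nothing here suggests.

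Report a relative association of 0.8/0.8 = 1.0, or 100% of full-length. The 20% drop in erbB3 is accounted for by 20% less recovered L1CAM. The five fibronectin type III repeats are not required for association with erbB3 in this assay, although that does not establish direct binding or identical affinity.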